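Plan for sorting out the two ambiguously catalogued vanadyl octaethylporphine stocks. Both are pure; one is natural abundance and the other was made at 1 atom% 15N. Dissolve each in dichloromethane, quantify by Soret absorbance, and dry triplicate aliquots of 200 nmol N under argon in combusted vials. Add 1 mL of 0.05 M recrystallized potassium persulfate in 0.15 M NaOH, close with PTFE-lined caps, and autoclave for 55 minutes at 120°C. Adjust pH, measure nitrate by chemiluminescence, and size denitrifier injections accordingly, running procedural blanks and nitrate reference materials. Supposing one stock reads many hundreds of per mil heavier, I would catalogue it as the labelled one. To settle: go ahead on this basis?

The size of the expected difference sets how well the chemistry must work. Natural nitrogen contains about 0.37 atom% 15N, so a stock at 1 atom% should read roughly 1,700 per mil heavier.

The weakest step is getting the nitrogen from the dried film into solution as nitrate. Vanadyl octaethylporphine is very stable and essentially insoluble in aqueous alkali, so much of it may remain on the glass, unoxidized. Some nitrogen could also stop at organic fragments or escape as ammonia. Such losses could fractionate the isotopes and spoil an accurate natural-abundance measurement. However, those shifts would be roughly a few to a few tens of per mil, far too small to create or reverse the difference sought. Measuring nitrate before sizing the injections also exposes poor recovery and compensates for it.

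Low conversion would give reagent nitrogen more weight. As a rough illustration, a 5% yield would supply 10 nmol of nitrate, and mixing that with 10 nmol of blank would still leave the labelled stock about 850 per mil heavier. A worse yield could obscure the label, making two similar readings inconclusive, but ordinary contamination cannot make the unlabelled stock hundreds of per mil heavy. The procedural blanks will show how much dilution has occurred.

Other routes to a false heavy reading are weak. Dichloromethane contains no nitrogen and is evaporated, the oxygen-17 contribution to nitrous oxide at mass 45 is small on this scale, and carryover between samples would narrow the gap. Both stocks are also the same pure compound, so a large interference confined to one is implausible.

Go ahead as planned. Incomplete oxidation may prevent the result from giving the exact enrichment, but a stock reading many hundreds of per mil heavier is almost certainly the labelled one.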